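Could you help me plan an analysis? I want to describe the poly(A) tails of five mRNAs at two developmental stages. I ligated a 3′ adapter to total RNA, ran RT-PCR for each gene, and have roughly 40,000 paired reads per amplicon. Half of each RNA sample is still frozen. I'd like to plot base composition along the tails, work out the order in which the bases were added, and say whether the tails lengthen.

Use that frozen RNA for a second kind of library before drawing conclusions from your plots. Ligation amplicons can put uridine level with adenosine at the start of the tail even when other methods barely detect it there. Your 40,000 reads went through one preparation, so their agreement cannot vouch for it.

1. Look up your reverse transcription primer. If it ends in several thymidines, it favors A-ended RNA, and you cannot fairly count U-only tails or terminal uridylation.

2. Merge the pairs and extract the bases between UTR and adapter, checking against the genome where the UTR stops. Calculate the uridine fraction at each position as uridines divided by tails reaching that position.

3. Make ribodepleted RNA-seq libraries from both stages, with no adapter-anchored, gene-specific PCR. This is the decisive step. Aim for a few dozen junction-spanning reads per transcript and stage, enough to tell roughly half from a few percent. Direct RNA sequencing also avoids amplification, although homopolymer miscalls may appear as scattered uridines. Sanger clones would test your sequencing and processing while retaining the ligation and PCR biases.

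4. For each mRNA, list counts by method and ask separately whether non-A bases occur, how common they are, and where they sit.

5. Build conclusions only on matching features. If junction uridine is confirmed, look for uridine followed by adenosine within individual reads before suggesting an order of addition. Otherwise, report it as an amplicon finding that may be technical, and leave mechanism out.

6. Treat lengthening as its own question. Sequencing tends to underestimate length, so compare stages processed in parallel and check the direction of change on a gel.

Please don't scale the uridine values down by a fixed amount. The discrepancy is thinly documented and unexplained, and your own comparison may show that the uridine is real.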